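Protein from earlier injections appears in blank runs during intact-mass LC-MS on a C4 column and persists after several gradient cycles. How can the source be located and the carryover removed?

The likeliest source is protein retained on the column or its inlet frit, followed by the autosampler needle, seat and valve rotor. To separate them, run the gradient without an injection, with the autosampler bypassed. A protein peak at its usual retention time implicates the column, guard or connecting tubing, which you can confirm with a clean column. If it appears only with an injection, try fresh blank solvent in a new vial, then suspect the autosampler. A constant signal throughout the run suggests contamination downstream, usually the divert valve or spray needle.

For the column, divert to waste and run five to ten rapid cycles between 5 and 95% organic at 60 to 80 °C, within its temperature rating. Cycling usually removes protein better than a long organic hold. Since ordinary gradients have failed, use roughly 70% isopropanol, 20% acetonitrile and 10% water with 0.1% formic acid as the strong solvent, lowering the flow to control pressure. Substituting 0.1% TFA helps with stubborn proteins, but flush it out thoroughly because it suppresses ionisation. If carryover persists, replace the guard and inline filter, backflush if the manufacturer permits, and finally replace the column.

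For the autosampler, extend the needle wash using equal parts water, acetonitrile and isopropanol with 0.1% formic acid, followed by a weak aqueous wash. Avoid neat acetonitrile, which can precipitate protein. Make several full-loop injections of the wash, and replace the rotor seal and needle seat if that fails. For downstream contamination, flush the valve and clean the sprayer and source inlet.

Overloading is often the underlying problem, so try injecting tenfold less. Around 50 to 200 ng is usually ample on a 2.1 mm column with a modern instrument. Spin samples first and add two short wash cycles to the method. Verify the fix with a sample followed by two blanks; carryover below about 1% is generally adequate for routine mass confirmation.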